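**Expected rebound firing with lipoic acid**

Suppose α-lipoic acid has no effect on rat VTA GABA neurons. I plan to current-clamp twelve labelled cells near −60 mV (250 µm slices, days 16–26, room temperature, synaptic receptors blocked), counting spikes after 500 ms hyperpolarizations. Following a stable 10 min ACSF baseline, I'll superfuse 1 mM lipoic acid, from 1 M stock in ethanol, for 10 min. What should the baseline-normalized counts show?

Let's start with what changes when we switch solutions. A thousandfold dilution gives 0.1% ethanol, about 17 mM, which our baseline lacks. Ethanol can affect VTA GABA neurons, so could it mimic a drug effect? We have blocked the synaptic routes, and direct effects on the channels shaping a rebound are generally small at this concentration. Holding near −60 mV also offsets small shifts in resting potential. To lose one spike from a burst of perhaps three to five, consistently across cells, we would need an appreciable change in rebound drive, which is unlikely here.

We are also adding an acid, but 1 mM against roughly 25 mM bicarbonate in gassed ACSF lowers pH by only about 0.02 units. Finally, whole-cell dialysis could cause rundown, although a stable ten-minute baseline makes a large decline over the next ten unlikely.

So we should expect normalized counts to stay near 1, or 100% of baseline, with individual cells gaining or losing an occasional spike and no consistent shift across the twelve. Adding 0.1% ethanol to the baseline ACSF is an easy way to match the solutions, but it doesn't change that prediction.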